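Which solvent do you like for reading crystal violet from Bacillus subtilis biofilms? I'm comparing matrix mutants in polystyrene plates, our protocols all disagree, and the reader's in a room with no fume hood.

I'd use 10% acetic acid in water. It generally releases crystal violet well, is compatible with polystyrene, and evaporates much more slowly than ethanol. The common 30% version is stronger, but it is corrosive and unpleasant without a hood. Buy it diluted or dilute the glacial acid in a hood elsewhere.

Stain with 0.1% crystal violet for 15 minutes, rinse gently and dry. Add 200 µL of solvent per well for a 150 µL culture, so that it covers the ring, and shake covered for 15 to 30 minutes. Transfer 125 µL to a clean plate and read at 590 nm against stained medium-only blanks, diluting anything beyond the linear range.

Check that every strain's biofilm actually loses its colour, because retained dye can distort the differences between strains. If any stays purple, repeat the elution or use 30% for every strain, eluting in a hood and carrying the plate to the reader under an optical seal. Ethanol at 95% can work if you keep it covered, but strains with different matrices may release different shares of their dye into it. Before relying on it, elute the same wells again with 10% acetic acid for an hour and check that little more comes out. Avoid acetone mixtures, which can cloud the plastic.

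With B. subtilis, washing may matter more than the solvent. Much of the biofilm is a floating pellicle that is easily lost, especially in fragile matrix mutants, so photograph the wells first, draw off the medium slowly from underneath, and include wild type and an eps mutant on every plate.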